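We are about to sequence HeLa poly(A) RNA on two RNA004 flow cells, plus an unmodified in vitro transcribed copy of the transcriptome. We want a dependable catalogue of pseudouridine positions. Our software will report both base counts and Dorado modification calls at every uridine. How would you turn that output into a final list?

Select on Dorado occupancy minus the unmodified control's false-positive rate, after excluding variants. Do not insist on U-to-C miscalls, because some fully modified synthetic sites scarcely show them on RNA004 even though Dorado finds those sites. Experience differs between labs, so compare both signals with the control at several known, highly modified HeLa positions. Should both be weak, test a synthetic standard before trusting negatives. Should mismatch stand well above background, count it as support. Should Dorado alone be strong, finalise the catalogue without a mismatch filter.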